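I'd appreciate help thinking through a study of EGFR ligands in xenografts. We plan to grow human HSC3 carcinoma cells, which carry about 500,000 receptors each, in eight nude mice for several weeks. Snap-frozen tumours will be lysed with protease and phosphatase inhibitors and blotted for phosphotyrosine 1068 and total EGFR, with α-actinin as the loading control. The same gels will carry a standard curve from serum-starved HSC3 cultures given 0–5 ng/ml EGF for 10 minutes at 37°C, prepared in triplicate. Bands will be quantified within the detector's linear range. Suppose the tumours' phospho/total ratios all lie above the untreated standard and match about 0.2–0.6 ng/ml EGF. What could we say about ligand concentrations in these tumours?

If my estimate proved wrong despite clean blots, I'd first suspect comparing weeks of exposure with a ten-minute pulse. Sustained ligand can downregulate receptors and induce feedback. But 0.2–0.6 ng/ml is only about 30–100 pM, which should occupy a small fraction of 500,000 receptors, and dividing by total EGFR largely allows for receptor loss. Adaptation might shift the estimate by roughly a factor of two or three. Concealing nanomolar EGF would require much stronger suppression, probably with a marked fall in total EGFR, which I can look for against α-actinin, allowing for stromal protein.

I'd also consider phosphate loss between excision and lysis, which the standards can't reveal. Prompt snap-freezing and inhibitors make an order-of-magnitude loss unlikely.

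Finally, the blot doesn't identify the ligand or its location. A weak agonist such as amphiregulin could be more abundant for the same signal, and a lysate averages active pockets with quiet regions. That defines what I'm estimating without undermining the finding of low overall stimulation.

I could reasonably say that EGFR phosphorylation in these tumours matches that produced by about 0.2–0.6 ng/ml EGF in culture, consistent with low, far from saturating concentrations of receptor-accessible ligand, roughly 30–100 pM in EGF equivalents. I'd present this as an approximate tumour-wide average of ligand activity, which doesn't measure total ligand content.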